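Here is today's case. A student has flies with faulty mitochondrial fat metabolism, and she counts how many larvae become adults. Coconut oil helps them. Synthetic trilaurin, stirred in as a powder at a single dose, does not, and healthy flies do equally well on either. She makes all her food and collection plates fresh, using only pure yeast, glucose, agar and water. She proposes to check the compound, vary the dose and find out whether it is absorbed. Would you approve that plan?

Some of you will want to stop her, because a working oil and a failing synthetic fat can signal trouble with the medium. That concern arises when the food or agar contains something like nipagin, a preservative that can harm mitochondria. It can conceal a synthetic supplement's benefit while leaving the oil effective. The evidence comes from only one mutant, but the check is cheap: you feed mutants and healthy flies the supplements with and without the preservative.

Now look at her ingredients. She uses yeast, glucose, agar and water, and that covers the plates as well. Her larvae never meet a preservative, so that explanation is out. Approve her plan, and let us go through it.

First, she confirms the identity and purity of the trilaurin, since nothing else is interpretable if the bottle is wrong.

Second, she works out how much lauric acid the effective oil dose supplies and tests trilaurin below, at and above the equivalent amount. She includes plain food and coconut oil, with healthy flies alongside to reveal harm at higher doses. Five independent groups of 25 newly hatched larvae per condition make a reasonable start. Benefit is supplemented survival minus survival on plain food, with uncertainty calculated across groups.

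Third, she checks uptake. A food dye tells her whether the larvae eat, and measuring lauric acid in tissue with the gut removed tells her whether they absorb the fat. Please do not assume poor delivery merely because trilaurin is solid at rearing temperature. If uptake proves low, she has a reason to try an emulsion.

Finally, if pure material gets in at a suitable dose and still does nothing, she tests other components of the oil, alone and together. Trilaurin by itself may simply be insufficient.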